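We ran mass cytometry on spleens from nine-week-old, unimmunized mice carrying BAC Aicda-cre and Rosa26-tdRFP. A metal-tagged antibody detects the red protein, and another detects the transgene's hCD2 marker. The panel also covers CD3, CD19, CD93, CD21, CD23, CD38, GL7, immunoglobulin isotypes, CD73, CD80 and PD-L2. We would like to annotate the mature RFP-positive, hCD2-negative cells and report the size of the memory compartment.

Begin with the two routes by which a cell acquires RFP. It can express Aicda after activation, or express just enough during development to trigger Cre without detectable hCD2. Both routes leave the same permanent mark, whatever instrument reads it.

Let b be the labeled fraction of transitional T2 cells (CD93⁺CD23⁺, IgM-high). If labeling is stable and survival is equal, roughly that fraction enters the mature pool already marked. These cells lose CD93, so excluding CD93⁺ events cannot remove them.

Let f be the labeled fraction of mature non-germinal-center cells. Then f ≈ b + a, where a is the fraction labeled later. Dividing by f gives the developmental share, b/f.

Calculate this for each mouse. A value near one, which is plausible at this age, means RFP barely selects for memory. Findings differ among laboratories, so rely on your own ratio.

Annotate labeled cells as memory only if they are class-switched, or are IgM⁺ cells outside the marginal zone subset expressing CD73, CD80 or PD-L2. Accept and report the loss of marker-negative memory.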